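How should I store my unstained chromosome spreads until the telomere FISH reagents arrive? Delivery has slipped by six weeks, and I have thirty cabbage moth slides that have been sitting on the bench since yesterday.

Dehydrate them today and put them in the freezer. A day on the bench won't have harmed them, and moth spreads routinely keep for months at −20 °C, so six weeks is comfortable.

- Check them quickly under phase contrast, note the best slides, and mark the spread area with a diamond pen. Label in pencil, since ethanol removes most inks.
- Pass them through 70%, 80% and 100% ethanol for about a minute each, then let them air dry completely.
- Put them in slide boxes or mailers with silica gel, and seal these in freezer bags. Pack about five or six per container so that each FISH run uses one and the rest stay frozen.
- Store them at −20 °C in a freezer without automatic defrosting. A −80 °C freezer is just as good, and I'd choose it if the delay could stretch to many months.

The main thing to avoid is condensation. When you need the slides, let the sealed container reach room temperature for about 30 minutes before opening it, then repeat the ethanol series and air dry. Alternatively, move slides straight from the freezer into cold 70% ethanol and continue up the series, which is handier if you only want one or two from a box.

If you can't keep them reliably dry, storing them submerged in absolute ethanol in a tightly closed jar also works, provided the freezer is rated for flammables. Leave RNase, pepsin and any formaldehyde fixation until the day of hybridisation, and skip any baking step intended to age fresh slides, because overaged chromosomes hybridise less well.

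When the reagents arrive, run two middling slides first to settle the conditions before using your best ones. If signals are weak and there is visible cytoplasm over the chromosomes, add or slightly lengthen the pepsin treatment. If the chromosomes look swollen or hollow, reduce the denaturation time or temperature.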